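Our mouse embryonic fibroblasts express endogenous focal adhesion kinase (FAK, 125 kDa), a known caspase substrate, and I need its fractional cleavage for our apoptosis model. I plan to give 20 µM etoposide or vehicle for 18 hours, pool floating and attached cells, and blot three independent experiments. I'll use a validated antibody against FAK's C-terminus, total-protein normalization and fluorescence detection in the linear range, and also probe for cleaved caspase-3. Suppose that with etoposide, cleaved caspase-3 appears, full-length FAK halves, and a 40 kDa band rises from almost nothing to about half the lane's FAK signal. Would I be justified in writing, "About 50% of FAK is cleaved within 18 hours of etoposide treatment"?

My blot will register a C-terminal epitope at two sizes. To call their ratio fractional cleavage, I need the small band to have come from the large one.

Pooling floating and attached cells keeps the dying population in the sample, and linear fluorescence with total-protein normalization covers saturation and loading. The two sizes could transfer unequally, but the halving of full-length FAK gives me an estimate that does not depend on that. A fragment that was rapidly degraded would go uncounted, although the roughly conserved total gives no hint of it.

What else could carry this epitope at 40 kDa? The endogenous FAK gene also encodes FRNK, the C-terminal region expressed from an internal promoter, which runs at about 41–43 kDa. A perfectly validated antibody would recognize it, and I could not confidently separate it from a caspase fragment by size. Its near absence in vehicle would exclude abundant baseline FRNK, but would not exclude induction during 18 hours of DNA damage.

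Full-length FAK could also fall without caspase cleavage, since etoposide activates p53, which can repress FAK transcription, and 18 hours allows time for turnover. Cleaved caspase-3 tells me that the protease is activated in some cells, but not how much FAK it cut.

The matching loss and gain do favour cleavage, because separate changes would have to balance by coincidence, and I have no evidence that etoposide induces FRNK here. Still, I need a number for a model. A mixture of cleavage, reduced synthesis and FRNK could balance within blot error while leaving the cleaved fraction well below half. Replication would reproduce that ambiguity.

I would not write the sentence from these data alone. I will add an etoposide plus Q-VD-OPh arm to the same three experiments. If caspase inhibition removes the 40 kDa band and restores full-length FAK, I can write that about 50% is cleaved at 18 hours. If rescue is partial, I will report only the inhibitor-sensitive share as caspase cleavage.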